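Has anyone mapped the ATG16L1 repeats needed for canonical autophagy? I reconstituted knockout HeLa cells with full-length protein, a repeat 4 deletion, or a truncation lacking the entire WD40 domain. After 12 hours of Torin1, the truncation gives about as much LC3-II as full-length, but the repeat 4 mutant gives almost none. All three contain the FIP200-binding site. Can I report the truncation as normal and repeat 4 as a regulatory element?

Neither claim follows yet. The seven repeats close into one propeller, and deleting any of them is expected to nearly eliminate lipidation. The remnant can even prevent FIP200 binding elsewhere in the protein. When a small deletion does worse than complete removal, suspect that interference first. Meanwhile, your truncation may have started hours late and caught up.

Use stable, expression-matched lines, include the knockout, and confirm that full-length rescue resembles parental cells. Sample Torin1 treatment at 0, 1, 3, 6, 12 and 24 hours. At each point, calculate flux as normalized LC3-II with bafilomycin minus that without it.

Test basal turnover separately. Label with azidohomoalanine for 18 hours, chase for two, and measure retained label 12 hours later. Compare untreated lines directly, since normalizing each to itself conceals basal defects. More label means less degradation.

Then co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. Weaker FIP200 or WIPI2 binding with preserved ATG5 binding suggests faulty recruitment.

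The evidence is thin, and some labs find truncation largely harmless, so check the delay yourself.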